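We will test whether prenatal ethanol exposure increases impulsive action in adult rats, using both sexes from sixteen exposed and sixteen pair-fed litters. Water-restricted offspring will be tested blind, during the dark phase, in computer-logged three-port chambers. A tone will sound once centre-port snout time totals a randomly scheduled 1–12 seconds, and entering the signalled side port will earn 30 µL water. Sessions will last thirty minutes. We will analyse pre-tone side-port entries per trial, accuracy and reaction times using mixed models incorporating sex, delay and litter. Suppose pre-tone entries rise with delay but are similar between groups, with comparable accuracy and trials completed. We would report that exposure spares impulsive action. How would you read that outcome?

A similar error rate in two groups is informative only if the task would have exposed a difference in restraint. Satiation is one possible obstacle. Roughly 100 to 150 rewards would deliver 3 to 4.5 mL, well below an adult rat's daily intake, so thirst should persist. Comparable trial counts and accuracy also argue against large differences in motivation, hearing or movement.

The timing rule matters more. The tone sounds when snout time totals the scheduled interval, which implies that a rat can withdraw and return without losing progress. No reset, timeout or forfeited reward is described. An early visit to a side port therefore costs perhaps a second or two in a trial lasting roughly ten to twenty, and the same water still arrives. With so little pressure to withhold them, these visits may reflect cheap checking as much as failed inhibition.

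The measure also misses a more immediate failure to wait. One rat could complete an eight-second requirement in a single hold, while another makes eight one-second pokes without reaching a side port. Both would score no premature entries and could be equally accurate. Brief withdrawals might add too little time to separate their trial totals clearly. Nor does the rise with delay validate the measure, because a constant checking rate would produce about twelve times as many entries in twelve seconds as in one.

The outcome is best read as showing no detected increase in unpenalised side-port checking, and the report should be narrowed to that claim. The existing logs should also be analysed for centre-port withdrawals per second of accumulated hold, which could reveal fragmented waiting. Whether exposure actually increases impulsivity remains open, but it is fairly clear that calling impulsive action spared carries a substantial risk of false reassurance.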